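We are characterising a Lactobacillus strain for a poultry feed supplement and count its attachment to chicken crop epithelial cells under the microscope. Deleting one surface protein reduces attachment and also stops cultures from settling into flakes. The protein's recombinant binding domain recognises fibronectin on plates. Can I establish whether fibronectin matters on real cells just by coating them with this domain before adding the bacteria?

That test alone could make you discard the right ligand. The flakes suggest that your protein binds itself. Its domain could therefore occupy fibronectin while anchoring bacteria through the same protein on their surface, replacing the sites it removed. This can be a problem even without added zinc.

Make your main blocker a fibronectin-binding domain from a different, nonaggregating adhesin, ideally one with an overlapping site. Split cells from each of at least three birds among that blocker, your own domain, a nonbinding relative and buffer. Try 6 µM for 40 minutes at room temperature, wash, and add bacteria for an hour at 37 °C. Use a strain without redundant adhesins, and let your deletion mutant define background.

Score at least ten cells per treatment per bird, blinded. Report 100 × treated mean / buffer mean for each bird, together with the fraction of bacteria in clumps.

If the alternative inhibits and the nonbinder does not, a shared ligand is supported. Level counts with extra clumps under your own domain do not contradict that. Bridging is still a hypothesis, so check whether immobilised domain captures the parent but not the mutant.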